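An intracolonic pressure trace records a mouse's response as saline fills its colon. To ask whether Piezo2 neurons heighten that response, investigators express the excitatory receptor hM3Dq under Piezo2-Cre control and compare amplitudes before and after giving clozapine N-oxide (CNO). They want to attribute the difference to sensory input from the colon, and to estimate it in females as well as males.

The neurons activated are those that both express the receptor and receive the drug. A transgenic cross puts the receptor throughout the Piezo2 lineage, which includes airway afferents, so selectivity depends entirely on drug delivery.

Delivery could suffice if some dose sensitized the colon while sparing breathing. In females, no such dose is established. Standard doses kill, far smaller ones cause dyspnea, and intrathecal delivery also compromises respiration. Airway involvement is plausible but unproven.

The remaining variable is expression. Injecting retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of mice with Piezo2-Cre but no hM3Dq allele selects neurons by both Cre activity and projection. Allow two months, record a baseline, give 2 mg/kg CNO intraperitoneally, and remeasure within one to two hours while monitoring breathing.

An unchanged amplitude could now mean failed targeting or little biological effect. Separating these requires male positive controls and mCherry in T13–L2 and L6 ganglia, with L4 unlabeled. Compare the sexes through the sex-by-treatment interaction. Females may indeed not sensitize, although the scant evidence cannot exclude modest effects.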